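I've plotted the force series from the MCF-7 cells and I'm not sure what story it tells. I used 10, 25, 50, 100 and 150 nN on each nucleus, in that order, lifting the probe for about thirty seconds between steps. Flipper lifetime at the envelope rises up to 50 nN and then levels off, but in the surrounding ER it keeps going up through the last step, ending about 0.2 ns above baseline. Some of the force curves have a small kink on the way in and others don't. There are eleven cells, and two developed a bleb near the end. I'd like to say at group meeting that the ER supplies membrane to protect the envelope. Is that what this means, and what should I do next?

Not yet. Your data fit that idea, but Flipper reports lipid packing and doesn't show membrane moving. I'd say, "Envelope lifetime plateaus above 50 nN while ER lifetime keeps rising," and offer membrane supply as a hypothesis.

I'd check these in order:

1. Force is confounded with time and repeated poking. See whether lifetime returns to baseline between steps, then try one force per cell (25, 50 or 150 nN, about ten cells each across three days), with unpoked cells imaged on the same schedule.

2. The nucleus may stop deforming, or the probe may puncture it. Plot lifetime against indentation depth, and split the cells by kinks, which could be puncture or slipping. Leakage of a nuclear-localised fluorescent protein would confirm envelope rupture.

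3. If your tip is a pyramid, it probably presses on more ER as it goes deeper, and each withdrawal may add stress that carries into the next step. See whether ER and envelope lifetimes rise just after lifting, and compare with a sharpened cylinder of similar stiffness, which loads the cell more locally.

4. Damage or shifting regions could inflate the ER rise. Plot each cell, compare with and without the two that blebbed, and redraw the regions at every step.

The reanalysis is doable before group meeting. If the pattern survives single pokes in intact nuclei, measure envelope area in z-stacks. Area that keeps growing at constant lifetime, beyond what unfolding wrinkles provides, would be much better evidence for supply.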